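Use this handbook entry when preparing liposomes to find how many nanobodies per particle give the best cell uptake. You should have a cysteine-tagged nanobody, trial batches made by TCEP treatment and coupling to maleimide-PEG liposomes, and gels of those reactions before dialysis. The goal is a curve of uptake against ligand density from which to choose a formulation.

1. Calculate (conjugate mass − nanobody mass) / PEG-lipid mass first, because multiply anchored protein counts toward density but might bind differently.
2. Remake batches scoring near three, since 200-fold TCEP for 15 minutes at room temperature can apparently open the buried disulfide.
3. Reduce for 5 minutes, or 15 on ice, and use 4 mol% each of maleimide-PEG-lipid and methoxy-PEG-lipid. This favors one anchor while preserving yield.
4. Confirm mostly single attachment and little free protein by gel before measuring uptake, because these settings derive from just one nanobody.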